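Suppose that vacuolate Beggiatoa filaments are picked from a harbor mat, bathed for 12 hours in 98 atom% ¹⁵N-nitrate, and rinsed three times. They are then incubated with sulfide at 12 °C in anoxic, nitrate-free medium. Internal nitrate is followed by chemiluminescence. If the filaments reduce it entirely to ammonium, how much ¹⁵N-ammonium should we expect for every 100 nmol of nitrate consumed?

Begin by noting that the tracer enters a compartment with contents of its own. A product inherits the isotopic composition of the pool that feeds it, and that pool is a blend of old stock and new supply. The purity on the bottle sets only a ceiling.

Here the old stock is harbor nitrate in the vacuoles. If ¹⁵N makes up a fraction f of the blend, consuming 100 nmol gives about 100f nmol of labeled ammonium. At an illustrative f of 0.3, someone expecting 98 nmol would find 30, and might credit the difference to denitrification.

No figure can therefore be predicted until f is known. Diatom stores can remain about half unlabeled even when starved before loading. Dilution is likely in Beggiatoa too, but its extent has to be measured. Collect three or more samples of rinsed filaments as the incubation starts, and freeze and thaw them repeatedly. Determine total nitrate and ¹⁵N-nitrate in each, allowing for adhering water, and calculate f as labeled over total. Divide the excess ¹⁵N-ammonium formed by f before comparing it with nitrate loss, so that unlabeled ammonium is not booked as missing nitrogen.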